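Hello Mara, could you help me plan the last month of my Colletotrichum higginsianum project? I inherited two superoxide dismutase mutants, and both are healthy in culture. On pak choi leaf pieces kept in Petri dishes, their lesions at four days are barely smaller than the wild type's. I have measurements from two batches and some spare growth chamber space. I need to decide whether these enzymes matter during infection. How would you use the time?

Most people would repeat the leaf pieces, but replication cannot reveal a defect that the assay masks. Limited Botrytis evidence suggests such masking can be substantial, so check your fungus.

Inoculate every strain side by side on intact pak choi, turnip and Arabidopsis. Model lesion size with strain, host and their interaction, allowing for plant and run, and report hosts separately if the interaction holds.

Then use burst-impaired Arabidopsis. Divide the mutant/wild-type lesion ratio there by that on normal plants. A confidence interval above one points to host oxidants.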